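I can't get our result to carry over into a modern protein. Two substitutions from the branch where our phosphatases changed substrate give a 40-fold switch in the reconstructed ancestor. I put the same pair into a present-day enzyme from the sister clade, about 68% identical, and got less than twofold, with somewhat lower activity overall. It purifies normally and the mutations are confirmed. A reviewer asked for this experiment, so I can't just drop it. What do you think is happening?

Most likely this is epistasis. At 68% identity the modern enzyme differs at roughly a third of its positions, so it may lack permissive residues the pair needs or have acquired restrictive ones. That doesn't undermine your result in the ancestor, where the change happened.

First confirm that you're comparing kcat/Km on both substrates under matched conditions, since rates at one saturating concentration can hide a switch in Km. Check on a structural alignment that the positions are equivalent, too. Destabilisation is less likely given normal purification, and would tend to hurt both substrates, but a thermal shift assay will quickly check it. If the mutant is marginal, assay at a lower temperature.

The most useful addition is to revert the pair in a modern enzyme from the clade that did switch, which tests whether those residues still matter. To locate the epistasis, put the pair into one or two ancestors along the path to your sister enzyme and see where the effect disappears. More cheaply, restore the ancestral residues near the two sites as a group, with and without the pair.

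You needn't find the mechanism to answer the reviewer. Report the experiment as requested, show both backgrounds side by side with errors, and say that the effect depends on the sequence background.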